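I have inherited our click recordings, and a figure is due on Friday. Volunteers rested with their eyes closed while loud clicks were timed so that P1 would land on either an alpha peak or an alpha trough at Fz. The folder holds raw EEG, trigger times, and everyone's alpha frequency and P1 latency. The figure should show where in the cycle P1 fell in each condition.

Post-click EEG sums ongoing alpha and evoked activity. Zero-phase filtering probably drags the later response backward, so conditions correctly opposed at onset can look just tens of degrees apart 60 ms later. I mustn't mistake that for failed targeting.

I'll therefore end each raw window at P1 and take its Fourier transform. After zeroing negative frequencies and doubling positive ones, I'll multiply by a causal band-pass's complex response, spanning alpha frequency ±25%. Inverting gives my phase as the final sample's angle. That shows where alpha was heading, without proving it continued undisturbed.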